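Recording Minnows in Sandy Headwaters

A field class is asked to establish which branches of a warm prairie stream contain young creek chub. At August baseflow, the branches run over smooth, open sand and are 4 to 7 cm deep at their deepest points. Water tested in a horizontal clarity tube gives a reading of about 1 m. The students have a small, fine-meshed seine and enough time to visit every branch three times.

Most people would start with the seine, and here they would be right. Netting tends to lose to snorkeling when open-water minnows occupy fairly clear water deep enough for an observer to look through. These branches are at most 7 cm deep, too shallow to submerge a mask anywhere, so that advantage is unavailable.

Seine each branch with consistent effort on all three dates, keeping the lead line on the sand. Estimate per-visit detection p with an occupancy model, and report (1 − p)³ as the chance of overlooking an occupied branch.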